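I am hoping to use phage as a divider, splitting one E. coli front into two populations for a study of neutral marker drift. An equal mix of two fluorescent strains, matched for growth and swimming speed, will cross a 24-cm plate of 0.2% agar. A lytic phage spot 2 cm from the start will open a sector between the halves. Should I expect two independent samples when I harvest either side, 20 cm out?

Unequal marker costs would be most people's first concern, but your strains are already matched.

What troubles me is relying on a vacancy to act as a wall. Ground that nobody occupies keeps its resources, and so becomes increasingly inviting compared with the depleted ground nearby.

Your sector will retain attractant, bending the gradient so that both halves swim towards the midline. By harvest they may have been in contact for hours. You would count them as isolated, and any exchange could make their divergence look too small.

Expect the opening wedge to be short-lived on this scale. The fronts can reunite at around 15 cm, with a narrow infection persisting at the junction. It still leaves a clear line behind it, so a final photograph could suggest a division that no longer exists at the leading edge.

Follow a trial plate under mineral oil for 48 hours, subtracting each frame from the next to see the true gap. Harvest before that gap begins to shrink or, if you need the whole 20 cm, separate the halves with a solid partition.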